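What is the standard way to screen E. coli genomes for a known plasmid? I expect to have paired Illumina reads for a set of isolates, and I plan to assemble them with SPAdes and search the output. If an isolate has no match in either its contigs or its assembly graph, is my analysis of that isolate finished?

SPAdes builds a graph from reads and derives contigs from it, so those searches aren't independent. It can drop a whole E. coli plasmid from both despite sufficient reads, which leaves your isolate unresolved.

Remove adapters, trim at Phred 20 and run plasmidSPAdes with defaults on the paired reads. About half of the missing plasmids come back. Align its bins to your target with QUAST, adding those with F1 of at least 0.95 to your existing positives. Failed reconstruction is inconclusive, so map that isolate's reads to the target before reporting a negative.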